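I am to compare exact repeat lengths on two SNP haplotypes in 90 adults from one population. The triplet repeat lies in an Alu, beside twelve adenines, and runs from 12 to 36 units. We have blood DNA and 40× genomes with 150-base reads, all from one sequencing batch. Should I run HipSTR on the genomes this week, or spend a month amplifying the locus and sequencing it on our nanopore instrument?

Batch effects would be the usual objection to reusing genomes, but these were all sequenced together.

What bothers me more is that the thing measured is nearly as long as the ruler. A randomly placed read gives a direct count only if it covers both ends, so the longer the target, the fewer reads qualify. Ends that resemble other places in the genome cut the number further.

Allowing ten bases of flank each side, my 12-unit allele and its adenines should get 20 × (150 − 48 − 20)/150, or about eleven spanning reads. My 36-unit allele gets about one. That is probably why HipSTR often reports only the short allele at such a locus. I would understate lengths on the longer haplotype and might lose the difference I am looking for. Nor could I redo just the doubtful calls, since a missed allele can leave a convincing homozygote.

So I will spend the month. Although these alleles fit within a read, short-read calls can disagree with long-read amplicons in most carriers of the longer ones. The genomes will supply SNP haplotypes. I will amplify all 90 samples from unique sequence outside the Alu, record the gel bands, and aim for about 3,000 reads through the repeat per person. Everyone gets the same basecalling model and the same repeat boundaries in TRGT. Since depth won't remove a systematic basecalling offset, I will size a subset by capillary fragment analysis before I describe any count as exact.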